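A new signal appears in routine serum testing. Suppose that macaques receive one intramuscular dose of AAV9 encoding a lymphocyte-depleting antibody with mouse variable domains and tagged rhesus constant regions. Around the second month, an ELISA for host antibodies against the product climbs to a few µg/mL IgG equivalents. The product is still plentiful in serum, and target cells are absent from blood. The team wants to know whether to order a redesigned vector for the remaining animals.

Interpretation: An early rise in anti-drug antibodies (ADA) need not mean failure. With a mouse-rhesus chimera, ADA can peak at this level around week seven and then recede without immunosuppressive drugs. Serum antibody can also fall from a peak near week six and settle at tens of µg/mL or more. Redesigning now could discard a working vector, and framework grafting does not guarantee freedom from ADA.

Check: Continue measuring serum antibody, ADA and target counts through week 13, and stain for the tag to find coated cells. Lasting expression is documented for just one such antibody, in SIV-infected macaques, so base the decision on two or three animals whose infection status matches the rest of your study.

Action: Read the measurements together.

- If antibody collapses as ADA rises, try another clone, grafting or immunosuppression.
- If tag-positive cells persist beyond a brief appearance at week one, try another antibody.
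- If antibody levels off and the targets remain absent, give the remaining animals the same vector.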